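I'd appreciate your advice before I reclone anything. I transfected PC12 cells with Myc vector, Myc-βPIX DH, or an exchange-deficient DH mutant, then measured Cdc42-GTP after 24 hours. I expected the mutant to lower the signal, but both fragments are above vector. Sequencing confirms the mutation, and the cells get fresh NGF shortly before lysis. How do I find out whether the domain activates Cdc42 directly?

Keep the clone. Myosin II binds and inhibits βPIX and related GEFs at the DH domain, so your mutant may be displacing active endogenous enzymes. This has not held in every lab, so verify it as follows.

1. Repeat with identical NGF timing, because NGF transiently separates myosin from βPIX within about ten minutes.

2. Above all, keep the tag-only vector as your reference, since normalizing to the mutant would cancel the shared rise. Report bound/total Cdc42 relative to vector, and do likewise for Rac1. Equal increases at equal expression argue against direct catalysis.

3. Recover endogenous βPIX with an antibody against a region outside the DH domain. Both fragments should reduce the ratio of myosin IIB to βPIX if they displace it.

4. See whether blebbistatin, at 50 µM for 30–60 minutes, mimics the fragments.

5. Cdc42 activation can itself cause dissociation, so check that binding still drops with dominant negative PAK1 and that GEF knockdown weakens activation. Removing βPIX alone may not suffice.

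Agreement across these tests would support release from myosin, without excluding every alternative.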